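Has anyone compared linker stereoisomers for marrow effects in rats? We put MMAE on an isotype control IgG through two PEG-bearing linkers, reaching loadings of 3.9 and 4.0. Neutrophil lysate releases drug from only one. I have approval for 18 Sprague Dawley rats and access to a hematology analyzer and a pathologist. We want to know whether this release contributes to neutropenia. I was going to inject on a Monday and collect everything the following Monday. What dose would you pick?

Use 10 mg/kg, but give it weekly for four weeks. The duration matters most here. What you see a week after one injection appears to be driven largely by hydrophobicity and nonspecific uptake, which your isomers should share. Damage tied to neutrophil proteases seems to emerge gradually, so both groups could look healthy that second Monday and be far apart three weeks later.

First verify the pairing. Label each conjugate fluorescently, hold it in plasma at 37 °C for 96 hours, and compare the high-molecular-weight fraction by size-exclusion chromatography. Confirm similar antibody exposure too.

Divide your rats into three groups of six for vehicle, cleavable and resistant conjugate, amending your approval if needed. Inject intravenously on days 1, 8, 15 and 22. Bleed for neutrophils and reticulocytes just before the day 8 and day 22 injections, and again on day 28 or 29. You can add day 5 to catch a passing dip. Necropsy everyone on day 29 and have your pathologist grade myeloid and erythroid cellularity in both sternum and femur. State beforehand that the late contrast between the two conjugates is your main endpoint.

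Counts that begin together and then drop further in the cleavable group, with matching histology, support your hypothesis. If day 8 shows nothing, carry on dosing before you consider escalating. If it shows a big difference, look again at binding and clearance. If both conjugates badly deplete the marrow, reduce the dose, which is more likely to be necessary with hydrophobic linkers. Measure unconjugated MMAE if you can. A higher level in the cleavable arm at equal antibody exposure is an expected result of cleavage.

Support for this timing is slim, and nobody has established the fewest doses that will work, so use your serial counts to see when separation begins. Even a clear result will leave open which enzyme is responsible and where it acts.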